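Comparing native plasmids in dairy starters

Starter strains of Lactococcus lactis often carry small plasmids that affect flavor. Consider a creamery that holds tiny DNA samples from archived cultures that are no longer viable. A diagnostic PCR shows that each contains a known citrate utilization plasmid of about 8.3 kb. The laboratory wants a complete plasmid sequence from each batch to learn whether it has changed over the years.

Aim the two primers at each other, with their 5′ ends about 130 bp apart in unique sequence, and use PrimeSTAR GXL. Despite competition from the short fragment, a second product forms that covers the circle and repeats the 130 bp. Amplification is only a little less efficient than with outward primers, which would conceal about 50 bases. Here, each binding site also appears internally.

Mix up to a few nanograms of DNA with GXL buffer, 0.25 U enzyme, 200 µM dNTPs and each primer at 0.25 µM in 10 µL. Denature at 98°C for 30 seconds, then give 30 cycles of 10 seconds at 98°C, 15 seconds at 60°C and 2 minutes at 68°C. Excise the larger band from 0.7% agarose and sequence it. Assemble, trim the terminal oligos and join the duplicated ends, calling each binding site from reads that pass its primer's 5′ end.

Verify mixed calls there separately, since oligo sequence might reach internal copies. Other enzymes and larger circles are untested, so try them beside an outward-facing control.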